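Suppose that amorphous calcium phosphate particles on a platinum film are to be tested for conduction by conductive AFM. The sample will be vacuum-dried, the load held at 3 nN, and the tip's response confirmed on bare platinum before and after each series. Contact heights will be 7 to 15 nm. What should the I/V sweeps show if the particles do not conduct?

A worn tip coating could flatten every curve, but the sweeps on bare platinum would expose that.

Consider instead how little separates the probe from its counter-electrode. Across so short a span, detecting a current does not establish the path it took. With calcium carbonate, leakage can mimic conduction up to about 20 nm, far beyond tunnelling distance. Its mechanism is unknown, and some laboratories find it gone within a few nanometres. For phosphate it is thus only a suspicion, but flat curves cannot be promised, and a slope might earn an insulator the wrong label.

To settle the matter, measure known insulating and conducting particles, such as vaterite and gold, over the same heights with the same substrate, tip type and settings. Plot dI/dV near zero bias against contact height, and locate where the insulator reaches the noise while the conductor stays high. Above that cutoff, expect nonconducting phosphate to give flat curves. Below it, report any current as inconclusive.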